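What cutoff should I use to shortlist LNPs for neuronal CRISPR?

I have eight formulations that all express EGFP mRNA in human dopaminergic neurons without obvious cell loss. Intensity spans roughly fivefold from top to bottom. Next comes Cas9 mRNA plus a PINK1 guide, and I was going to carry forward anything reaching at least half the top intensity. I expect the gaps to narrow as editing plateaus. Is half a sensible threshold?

Don't cut on intensity, because your best editor could be in the discarded group. A plateau only compresses gaps, whereas switching from one short reporter to a long mRNA plus a guide can reverse the order, even against a fourfold advantage. How commonly is unknown, and dimness is no virtue in itself. Make small Cas9-plus-guide batches of all eight, and test at least three wells each at a common dose and a lower one. Sequence about two weeks later, shortlist on mean indel fraction and survival, and repeat with fresh particles and neurons.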